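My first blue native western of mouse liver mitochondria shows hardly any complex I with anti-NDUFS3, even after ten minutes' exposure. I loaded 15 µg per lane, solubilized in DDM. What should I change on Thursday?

My best bet is poor transfer or a masked epitope, since 15 µg should be enough. On Thursday, Coomassie-stain a duplicate lane and the transferred gel. A band near 1 MDa that stays behind means poor transfer, one that leaves points to detection, and none in either implicates the sample.

1. For transfer, use a 3-12% gel and soak it for 15 minutes in transfer buffer with 0.1% SDS, which also helps expose epitopes. Wet-transfer to PVDF overnight at 30 V in the cold, with at most 10% methanol.

2. For detection, reduce the Coomassie, which interferes with binding. Switch to 0.002% G-250 cathode buffer a third of the way down, and destain the membrane in methanol before blocking.

3. For extraction, use about 2 g DDM per g protein for 15 minutes on ice, spin at 20,000 g for 20 minutes and add G-250 to a quarter of the detergent concentration. Start from a fresh aliquot, never heat it and include a 30 µg lane.

Before then, run an SDS blot of the same prep. If NDUFS3 is weak at about 30 kDa, suspect the antibodies or mitochondria. If it's strong but the native blot still fails, try anti-NDUFA9, or bypass blotting with an in-gel activity stain using NADH and nitroblue tetrazolium.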